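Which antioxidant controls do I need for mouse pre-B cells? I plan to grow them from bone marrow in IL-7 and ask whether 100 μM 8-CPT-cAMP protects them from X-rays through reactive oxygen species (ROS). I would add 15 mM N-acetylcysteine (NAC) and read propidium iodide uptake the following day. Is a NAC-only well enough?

No, you need an unirradiated well containing both compounds. In human B-cell precursor leukemia cells, NAC plus 8-CPT-cAMP causes heavy apoptosis without radiation, which looks just like cancelled protection. Activated normal blood B cells tolerate the pair at 10 mM NAC, so your mouse cells could go either way.

Before booking the irradiator, set up vehicle, agonist, NAC and the combination at your intended doses, all at the same pH. Read propidium iodide at 24 hours.

Whichever scavenger you end up with, the main experiment should include CellROX Green two hours after exposure to show that ROS fall. Calculate killing as 1 − (irradiated viability / matched unirradiated viability), then compare the proportion the agonist prevents with and without scavenger.

If the pilot combination causes no extra death, keep NAC. If it does add death, try 100 μM ascorbate, which removes the problem in the REH leukemia line, and go ahead once it passes the same four-well test.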